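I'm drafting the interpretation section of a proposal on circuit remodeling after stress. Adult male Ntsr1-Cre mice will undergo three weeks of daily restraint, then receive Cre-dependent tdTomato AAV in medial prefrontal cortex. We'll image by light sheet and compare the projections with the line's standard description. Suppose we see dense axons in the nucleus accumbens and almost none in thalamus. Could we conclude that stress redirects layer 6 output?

Your baseline would come from a different part of the brain than your measurement. The standard description belongs to primary cortex, and a genetic label can attach to one cell class in one area and another class in the next. Whenever that happens, a difference between populations can pass for a change within one population.

Here you would read accumbens axons as sprouting and the empty thalamus as retraction, although the labeled neurons might never have been corticothalamic. You could report dramatic rewiring when stress had done nothing.

Dense accumbens labeling can in fact occur without any stress. Prefrontal injections in Ntsr1-Cre GN220 can label relatively few cells, in layer 5a, which densely innervate the accumbens. A line listed as GN209 can instead show mainly layer 6 cells with dense mediodorsal thalamic axons. The evidence is thin, labs disagree, and it is untested whether the founder makes the difference, so you need your own baseline.

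Find out which line you hold, and add unstressed littermates with identical injections. Section brains from both groups and immunostain tdTomato. Counterstain for FoxP2 to find layer 6, and for calbindin and Ctip2, whose bands flank layer 5a. Count labeled cells, because sparse labeling alone can leave the thalamus looking empty. Then measure axon length per imaged volume in both accumbens and thalamus, and take their ratio within each mouse. Propose remodeling only if that ratio differs between groups with comparable numbers of labeled cells in the same layers.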